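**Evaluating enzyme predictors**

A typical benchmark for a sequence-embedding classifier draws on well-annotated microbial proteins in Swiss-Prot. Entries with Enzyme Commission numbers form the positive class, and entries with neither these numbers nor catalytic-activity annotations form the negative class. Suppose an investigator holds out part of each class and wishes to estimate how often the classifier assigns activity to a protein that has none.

Counting flagged negatives is insufficient, because absence of annotation does not establish absence of activity. Only about 60% of these negatives have a supported noncatalytic role. Many others are simply uncertain, and some have current annotations indicating catalysis.

Without consulting predictions, grade each negative from its current record as enzyme (explicit evidence), likely enzyme (strongly suggestive evidence), nonenzyme (a supported noncatalytic role alone) or uncertain. These grades expose doubtful labels, although they are not experimental verification. Compare their sizes and mean predicted probabilities before drawing any conclusion about error on true nonenzymes.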